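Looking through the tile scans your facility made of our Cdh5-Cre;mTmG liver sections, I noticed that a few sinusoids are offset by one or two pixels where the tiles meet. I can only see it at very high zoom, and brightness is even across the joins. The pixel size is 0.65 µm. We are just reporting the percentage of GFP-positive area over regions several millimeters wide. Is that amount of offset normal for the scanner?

Yes, an offset of one or two pixels is normal for a stitched tile scan. At your pixel size it amounts to 0.65 to 1.3 µm, well below the width of a sinusoid. Small stage positioning errors and slight lens distortion at the edges of each field mean that stitching rarely matches every structure perfectly along a join.

It will have no meaningful effect on the percentage of GFP-positive area over several millimeters. Only a very thin strip at each join is involved, and a shift there adds or removes positive and negative pixels alike. Uneven brightness would matter more because it changes which pixels pass the threshold, and yours is even.

There is no need to rescan or restitch. Go ahead with the images as they are, using the same thresholding rule throughout and leaving tears and large vessel lumens out of the total tissue area.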